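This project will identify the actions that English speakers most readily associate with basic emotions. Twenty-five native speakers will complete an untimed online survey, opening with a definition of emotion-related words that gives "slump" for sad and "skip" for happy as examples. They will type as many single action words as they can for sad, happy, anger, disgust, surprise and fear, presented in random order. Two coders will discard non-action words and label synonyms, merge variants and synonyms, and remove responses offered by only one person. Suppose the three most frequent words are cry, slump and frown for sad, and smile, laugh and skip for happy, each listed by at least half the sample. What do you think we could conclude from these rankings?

Let's start with what free listing relies on. Its classic use is with categories such as animals or fruit, where people get a bare label and retrieve members themselves. Frequency measures accessibility because nothing in the prompt favours one answer. Here, we have shown everyone two valid answers, paired with two of the very emotions we then ask about.

We might worry that the instructions supplied all the leading words, but cry and smile never appear in them, and neither do frown and laugh. The examples could nudge people towards bodily actions generally, but that would hardly manufacture such familiar associations. The words we actually supplied are slump and skip.

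How large would that effect need to be? Half our sample is 13 people. If, as a rough illustration, four would have offered slump unaided, we need only nine of the other 21 to repeat the example. That is very plausible when they have just read it and are asked for as many words as possible. Both words would also have to outrank natural competitors such as sob, mope, jump and dance. Random ordering does not help, because the definition always comes first, and removing one-off responses leaves shared copying untouched.

So we can conclude that cry and frown for sad, and smile and laugh for happy, are readily produced associates in this sample. We cannot conclude that slump and skip belong in the top three. Their ranks are probably inflated by the instructions, and these data cannot tell us by how much. We should flag them as prompted and exclude them from claims about spontaneous association. To find their real standing, we should survey fresh participants with no examples, or with an example from an untested state, such as yawn for tired.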